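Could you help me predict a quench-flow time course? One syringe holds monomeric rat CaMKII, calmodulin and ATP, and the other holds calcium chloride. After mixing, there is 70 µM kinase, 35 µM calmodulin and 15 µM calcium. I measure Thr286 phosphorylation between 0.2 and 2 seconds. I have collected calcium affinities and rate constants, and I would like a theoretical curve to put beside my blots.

Your calcium is scarce and your reaction is brief, so simulate loading as it happens. Taking fully loaded calmodulin (CaM4) from the equilibrium Adair-Klotz equation can inflate phosphorylation a hundredfold or more. That swamps the severalfold loss from allowing only CaM4 to bind.

1. Give each lobe zero, one or two ions, and write mass-action equations for the nine free and nine kinase-bound states. Keep the N-lobe fast and the C-lobe slow.
2. Make free and bound calcium sum to 15 µM throughout.
3. Require each loading step to tighten kinase binding by the same factor that kinase tightens that calcium binding. Use dissociation traces to apportion this between on and off rates.
4. Let calmodulin-bound subunits pair and react at roughly 1 per second with CaM4, or 0.05 to 0.1 per second with one full lobe.
5. Plot every state, confirm that total CaM4 stays within 3.75 µM, and vary the uncertain pairing affinity.

The error sizes are model estimates without experimental confirmation, so overlay both predictions on your calibrated blots.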